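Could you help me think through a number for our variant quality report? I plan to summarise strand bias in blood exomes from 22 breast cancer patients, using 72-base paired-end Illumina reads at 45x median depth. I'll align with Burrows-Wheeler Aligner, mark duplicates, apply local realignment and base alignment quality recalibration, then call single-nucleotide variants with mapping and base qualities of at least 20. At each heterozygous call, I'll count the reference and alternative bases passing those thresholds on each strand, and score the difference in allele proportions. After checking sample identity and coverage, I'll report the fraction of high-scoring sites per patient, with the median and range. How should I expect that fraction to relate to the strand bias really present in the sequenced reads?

The obvious reading is that the fraction reflects bias in the reads, with the two corrections simply removing alignment noise.

However, you are counting bases after those corrections have changed which ones qualify. Realignment repositions reads around candidate indels, and base alignment quality (BAQ) then lowers qualities wherever placement looks uncertain, particularly at mismatches near indels and read ends. With a cutoff of 20, those bases disappear from your counts, and genuine alternative alleles are preferentially affected.

That would be fairly harmless if both strands lost them equally. Near capture-target edges, though, the strands often differ in depth and in where the variant falls within the read. At roughly 22 reads per strand, losing five of eleven alternative bases on one strand moves its allele proportion from 50% to about 35%. That can push a site over your threshold, and identity and coverage checks would not reveal it. Sampling alone will also produce some high scores.

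Reprocess a few samples with neither correction, each alone and both, then score the same sites. Compare the fractions with those obtained by shuffling strand labels within each site.

Expect your number to be pipeline-dependent and probably an overestimate of the bias in the reads, by an amount only that comparison can establish. Report it as post-processing strand bias, alongside the figure without BAQ.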